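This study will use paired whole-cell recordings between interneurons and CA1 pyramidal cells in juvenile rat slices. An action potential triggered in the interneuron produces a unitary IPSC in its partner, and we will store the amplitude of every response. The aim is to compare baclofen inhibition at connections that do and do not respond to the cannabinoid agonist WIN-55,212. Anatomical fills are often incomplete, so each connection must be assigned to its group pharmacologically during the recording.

Rationale. Conventional WIN applications of 10 minutes or more reverse poorly, and antagonist reversal leaves CB1 receptors occupied. Group assignment requires only a detectable depression. We will therefore use a short, submaximal exposure with rapid perfusion, which can wash out before baclofen is tested.

Acquisition. Submerged 300 µm slices will be perfused at 10-12 ml/min and about 32 °C, with ionotropic glutamate receptors blocked. One spike will be evoked every 10 seconds, beginning with a 5-minute baseline.

Assignment. WIN will be delivered at 1 µM for 2 minutes, never extended to reach a plateau. The mean across the dip, including failures, will be judged against baseline windows of equal duration. Sensitive connections should lose roughly two fifths of their amplitude, with considerable scatter. This value will not be reported as maximal CB1 inhibition.

Inclusion. After about 5 minutes in solution containing neither WIN nor a CB1 antagonist, the mean must lie stably within its baseline range. Other pairs will be washed longer or excluded.

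Outcome. Baclofen will be applied at 10 µM for 5 minutes. Inhibition equals 1 − (mean during minutes 3-5 / recovered control mean). An outward current near 90 pA, with a potassium-based internal solution at −65 mV, will confirm delivery. Recovery when 5 µM CGP55845 replaces baclofen will argue against rundown. Finally, 10 µM arecaidine but-2-ynyl ester tosylate, an M2 agonist, should roughly halve putative parvalbumin connections.

Validation. Support for WIN recovery is limited and comes from extracellular stimulation, so pilot pairs will first be followed through washout alone. If they do not recover, we will give WIN last or classify by depolarization-induced suppression of inhibition. Some pairs will receive baclofen first, since restored transmission cannot rule out residual WIN at receptors.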